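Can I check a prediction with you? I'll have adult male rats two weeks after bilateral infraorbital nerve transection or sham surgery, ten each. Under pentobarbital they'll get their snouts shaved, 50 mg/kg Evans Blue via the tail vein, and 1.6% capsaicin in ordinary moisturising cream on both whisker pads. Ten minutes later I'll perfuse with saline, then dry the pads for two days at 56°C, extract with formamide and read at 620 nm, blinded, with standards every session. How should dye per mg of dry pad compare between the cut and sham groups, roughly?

The cut group should have much less dye per mg. As a rough estimate, I'd expect a quarter to a half of the sham value, depending on your background.

Capsaicin activates TRPV1 on sensory endings, releasing substance P and CGRP, which make venules leak dye-bound albumin and increase blood flow. The infraorbital nerve supplies nearly all those endings in the whisker pad. Two weeks after transection they will have degenerated, with little regrowth, whereas the shams will respond fully.

Could the cream itself cause enough leakage to hide that? It would have to provoke nerve-independent leakage rivalling that from 1.6% capsaicin within ten minutes, which is implausible for an ordinary moisturiser. Both groups also get the same cream and shaving, so any slight direct irritation just adds to their shared background.

Expect visibly blue sham pads and much paler denervated ones, with basal leakage and a little residual dye keeping the cut values above zero. Ten rats per group should show that difference clearly.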